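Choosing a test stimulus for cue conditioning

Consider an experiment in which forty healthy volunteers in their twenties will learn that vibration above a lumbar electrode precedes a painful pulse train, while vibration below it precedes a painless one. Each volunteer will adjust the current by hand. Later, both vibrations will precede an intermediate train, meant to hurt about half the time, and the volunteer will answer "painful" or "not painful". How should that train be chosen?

Choose it by the answers it draws on test trials. A small margin below a self-set threshold is insufficient. On a scale from −50 to +50, with pain beginning at 0, five pulses adjusted to −5 and then reduced to three are still called painful roughly three times in four. Recalibrating between blocks does not prevent this.

1. Pilot the final train under computer control, with both vibrations and the painful and painless conditioning trials.
2. Divide painful reports by test trials for each cue, and average the two proportions. Aim for about 50%.
3. Repeat the count after every recalibration, since self-set currents roughly double over a session.
4. If the average is too high, try two pulses or a target of −10. Neither is an established fix, so pilot again.
5. After lowering the target, confirm that the painful conditioning train still hurts.

Give both cues an identical test train and take the within-person difference as the measure of conditioning. Begin data collection once the average stays near half throughout the pilot.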